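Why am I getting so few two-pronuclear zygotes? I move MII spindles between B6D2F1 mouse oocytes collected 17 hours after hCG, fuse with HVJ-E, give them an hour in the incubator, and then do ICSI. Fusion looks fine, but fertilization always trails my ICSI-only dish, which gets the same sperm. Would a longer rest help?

Do the ICSI first, while the recipient is still intact. Manipulation can activate oocytes even with HVJ-E, so resting them gives meiosis time to restart without sperm.

Inject away from the spindle, go directly into 2.5 µM cytochalasin B for 5–10 minutes, and swap spindles without pausing. Give half the karyoplast 40–60 seconds in HVJ-E, press it against the oocyte membrane for 3–5 minutes, and wash well once fused. Fertilization may then approach your control's.

Experience differs among labs, so try both orders side by side on age-matched oocytes.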